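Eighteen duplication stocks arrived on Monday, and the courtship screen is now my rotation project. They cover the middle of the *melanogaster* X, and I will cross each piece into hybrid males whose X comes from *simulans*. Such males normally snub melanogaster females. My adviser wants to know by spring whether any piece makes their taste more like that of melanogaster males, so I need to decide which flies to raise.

Above all, I need to breed F1 hybrid females to test alongside simulans females. A single piece could alter taste yet leave pure melanogaster females rejected. F1 females have the melanogaster pheromone but should still attract occasional courtship, which I'll verify in a pilot.

I'll divide every line evenly between those two targets and look for lines whose F1 courtship rate exceeds their own simulans rate, using Fisher's exact tests with Holm correction. The other seventeen lines will be my yardstick. Duplication-free males court so much more that comparing against them could make ordinary lines seem interesting.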